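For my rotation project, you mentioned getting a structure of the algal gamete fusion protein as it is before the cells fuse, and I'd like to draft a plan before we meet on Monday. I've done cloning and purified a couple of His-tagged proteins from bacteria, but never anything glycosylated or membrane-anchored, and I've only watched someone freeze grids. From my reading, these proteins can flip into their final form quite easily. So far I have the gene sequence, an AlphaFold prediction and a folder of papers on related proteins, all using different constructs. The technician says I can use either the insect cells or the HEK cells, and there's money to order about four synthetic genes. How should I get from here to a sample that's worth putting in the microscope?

I'd screen four HAP2 constructs in insect cells, which have worked for the Chlamydomonas ectodomain. The catch is that removing the membrane anchor favors the postfusion trimer. AlphaFold may also have predicted that form, so compare it with published structures before designing mutations.

Order the wild-type ectodomain, one with its hydrophobic fusion-loop residues made polar, one that adds an interdomain disulfide to stop domain III folding back, and the full-length wild-type protein. The disulfide is a gamble, so use prefusion viral class II proteins as guides, choosing residues that are close only before fusion. Mutations that block the final form can trap an intermediate if they also strain the starting one. Gently extracted full-length protein may stay prefusion unaided, though that is uncertain for HAP2, so image it alongside any mutant. Give each construct a signal peptide and cleavable C-terminal Twin-Strep tag, and tabulate the published construct boundaries for Monday.

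Test 30 mL cultures by western blot, then scale the best to a liter. Purify cold, near pH 7.5 to 8, by affinity and size exclusion, blocking biotin in the medium first. Keep ectodomains away from detergent, which can trigger trimerization. Full-length protein needs it, so try DDM with the technician's help.

Use mass photometry and negative stain to spot trimeric rods, which are probably postfusion. A uniform sample that stays free of them for several days is worth freezing, starting around 1 mg/mL. A monomer is small for cryo-EM and may need a Fab. If everything flips, the fallback is tomography of unfused gametes' mating structures. Meanwhile, practice freezing with apoferritin.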